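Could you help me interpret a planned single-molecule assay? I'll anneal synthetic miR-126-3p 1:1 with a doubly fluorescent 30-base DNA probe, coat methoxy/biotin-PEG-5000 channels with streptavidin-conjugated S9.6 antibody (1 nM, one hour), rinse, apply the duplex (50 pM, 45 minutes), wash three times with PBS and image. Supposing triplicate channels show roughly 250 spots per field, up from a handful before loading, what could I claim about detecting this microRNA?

The comparison is between a channel before loading and the same channel after receiving fluorescent material. Fluorescent contaminants in the glass, PEG and antibody appear in both images and largely cancel. Sticking of the probe does not cancel, because the first image contains no probe. Since the dyes are on the DNA, and a 1:1 annealing will leave some of it unpaired, retained free probe would look like captured microRNA.

To overturn the reading, however, sticking would have to supply most of the roughly 250 spots. PEG-5000 passivation strongly suppresses adsorption of short oligonucleotides, and 50 pM followed by three washes normally leaves only a few per field. S9.6 binds RNA:DNA hybrids tightly and has little affinity for single-stranded DNA. Its known cross-reactivity with double-stranded RNA is irrelevant to a free DNA probe. Hundreds of nonspecific spots would therefore require poor passivation in all three channels or an unusually sticky probe, and nothing described suggests either. A probe-only channel at 50 pM would measure this contribution, and should read close to the preloading count.

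Loss of duplex after dilution is also unlikely to matter. A fully matched hybrid of about 22 base pairs dissociates very slowly in PBS at room temperature, and any loss would lower the count.

The result would support the claim that the assay captures and visualises synthetic miR-126-3p, as a preformed probe hybrid, at a nominal 50 pM and well above surface background. The probe-only channel is the appropriate blank for reporting a net count, while photobleaching steps consistent with two dyes would confirm that spots are individual molecules. A detection limit, discrimination against related sequences and performance in biological samples would each need their own measurements.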